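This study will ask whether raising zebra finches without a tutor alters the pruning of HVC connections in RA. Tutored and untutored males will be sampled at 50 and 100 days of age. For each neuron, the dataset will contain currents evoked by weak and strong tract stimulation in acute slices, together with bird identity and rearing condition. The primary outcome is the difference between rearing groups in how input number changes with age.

Input counts are conventionally taken from straight parasagittal slices, where an axon lost to the blade looks the same as one lost to pruning. The similar lateral positions of HVC and RA do not ensure that the tract stays within such slices.

We will therefore fix hemispheres to a 26° slope, medial face on the surface and dorsal edge toward the bottom, and section at 300 µm. As support for this value is limited, pilot birds at both ages will each supply one sloped and one flat hemisphere. Higher maximal currents alongside similar single-fiber currents will indicate better preservation. Failing that, we will recheck orientation and test adjacent angles. One geometry will then apply to all groups.

Maxima will qualify only if a threefold stimulus increase produces no further current. Each will be divided by the mean single-fiber current for its age and rearing group, taken from successful trials at 25–75% failures. We will test the age-by-rearing interaction with bird as a random effect, reporting counts as lower bounds that assume linear summation.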